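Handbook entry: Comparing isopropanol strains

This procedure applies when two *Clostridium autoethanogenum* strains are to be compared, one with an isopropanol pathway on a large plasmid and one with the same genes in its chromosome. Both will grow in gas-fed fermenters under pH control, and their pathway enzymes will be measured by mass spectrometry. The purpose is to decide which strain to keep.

1. Follow optical density, pH and isopropanol in a pilot, because the strains may plateau at different times.
2. Run triplicates together with equal gas supply, pH regime and, if both are resistant, antibiotic. Unequal treatment can distort the comparison.
3. **Collect 15–50 mL in early exponential phase and again as each strain enters stationary phase.** An early sample alone may conceal the better producer. For the Hex#15 butanol and hexanol pathway in *C. ljungdahlii* on CO2/H2, with one integration site, similar early enzyme totals can end nearly threefold apart. That is reason to check this organism too.
4. Chill and spin at 4,000 × g for 10 minutes at 4 °C. Store pellets at −80 °C to preserve protein, and save supernatants for product analysis.
5. Quantify enzymes against peptide standards in ng per µg of soluble protein. Total each operon as well as the pathway, so weak operons show.
6. Divide late abundance by early. A clear drop calls for plasmid loss and deletion tests, though the strain may still produce well.
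7. Once production levels off, keep the strain with the higher isopropanol titer.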